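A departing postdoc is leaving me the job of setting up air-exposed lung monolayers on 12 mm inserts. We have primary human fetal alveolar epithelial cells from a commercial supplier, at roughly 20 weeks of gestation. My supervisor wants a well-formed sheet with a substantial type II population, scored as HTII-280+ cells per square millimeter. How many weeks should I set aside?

I need three to four weeks, because a closed sheet on day 3 is still acquiring its type II cells. More accumulate submerged than air-exposed, so lifting then would likely lower my count.

I'll use alveolar epithelial cell medium throughout, adding CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide. The submerged phase should last 7–14 days and no longer, as the population wanes afterward. After a day-14 lift it holds, while junctions look better formed and cellular surfactant lipid climbs. I'll lift on day 14 and count between days 21 and 28.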